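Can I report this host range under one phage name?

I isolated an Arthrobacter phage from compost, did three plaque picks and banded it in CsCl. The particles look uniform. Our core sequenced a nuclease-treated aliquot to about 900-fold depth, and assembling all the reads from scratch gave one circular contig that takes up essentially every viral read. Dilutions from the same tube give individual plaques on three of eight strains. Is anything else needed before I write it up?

Check that the sequencing describes the very stock you assayed and leaves no viral reads unexplained. By your account it does, so go ahead and report the three hosts under one name.

The time to hold back is when purity rests only on plaque picks, a gradient band and micrographs. Two phages of similar shape and density can get through all of those together, and the stock could then lyse the hosts of either. The same doubt remains if someone keeps the best contig and ignores the rest. Your assembly used all the reads, had ample depth and left essentially nothing viral over, so there is no second genome to design primers against. You can skip PCR screening of plaques and further purification.

Your plating also supports productive infection, since you saw individual plaques on dilution. Present the usual table, with efficiency of plating calculated as the titer on each test strain divided by the titer on the isolation host. In the methods, give the depth and the fraction of reads mapped, and state that the stock contained one phage within the detection limit.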